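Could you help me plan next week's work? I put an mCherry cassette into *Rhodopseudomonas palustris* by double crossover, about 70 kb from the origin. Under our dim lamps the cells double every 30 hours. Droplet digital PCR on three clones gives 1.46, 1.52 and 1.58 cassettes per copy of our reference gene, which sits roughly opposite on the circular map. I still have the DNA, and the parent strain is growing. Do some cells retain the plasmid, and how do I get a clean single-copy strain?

Most people would restreak and repeat the counterselection, having calculated from *E. coli* fork speeds that such slow cells spend little time replicating. Hold off, because your clones may already be correct. That calculation assumes a speed you have not measured. If replication is slow as well, many chromosomes will have copied your cassette but not yet your reference.

For these positions, one copy should read roughly 2^(C/τ), where C is replication time and τ is doubling time. An 18-hour replication period would be enough to give you 1.5. Here is how to find out.

1. **Move the reference.** This matters most. Pick a single-copy gene within about 10 kb of mCherry, outside both homology arms and absent from your plasmid. Forks pass the two almost together.
2. **Rerun your extracts.** Duplex mCherry with that neighbor. For each channel, calculate λ = −ln(negative droplets/total droplets), then divide the mCherry value by the neighbor value.
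3. **Establish what one copy looks like.** Harvest replicate parent cultures under the same lamps at the same stage. Measure the unmodified insertion site against the neighbor. Expect roughly 1.0–1.2 for now, with more scatter at low template.
4. **Measure the bias.** Run the neighbor against your old reference in the parent and the clones. An elevated ratio in the parent cannot come from your plasmid. To reuse an old result, divide it by this ratio from the very same extract.
5. **Decide.** If mCherry/neighbor matches baseline and both strains show similar bias, you have good support for one copy. If it is repeatedly higher, assay for backbone and look for other insertions.
6. **Confirm.** Amplify across the entire locus or sequence it.

Don't rely on letting the cultures age, since replication may remain unfinished. The ranges I know come from a different species, so trust your parent strain over my numbers.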